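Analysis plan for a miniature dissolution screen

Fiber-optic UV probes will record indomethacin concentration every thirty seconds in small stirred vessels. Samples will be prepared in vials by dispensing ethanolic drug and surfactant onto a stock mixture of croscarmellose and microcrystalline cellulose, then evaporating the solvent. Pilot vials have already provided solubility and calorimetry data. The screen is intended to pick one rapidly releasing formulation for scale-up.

Cellulose timing will be added as the primary factor, since its presence during evaporation can raise or lower release rates against a dry blend. Our default will be to load croscarmellose alone, dry it, then add cellulose. This can approximately double early ezetimibe release when additional surfactant is ineffective, but may not transfer, given mixed findings between labs.

Each candidate will therefore run against a dry blend and a composition-matched sample dried with cellulose, at equal granule size. Early probe readings will determine selection, because soluble, largely amorphous samples can still release slowly.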